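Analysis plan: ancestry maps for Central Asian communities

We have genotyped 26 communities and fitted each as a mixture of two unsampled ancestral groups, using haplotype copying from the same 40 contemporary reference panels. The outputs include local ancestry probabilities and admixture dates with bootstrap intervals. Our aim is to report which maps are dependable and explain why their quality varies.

These probabilities arise from matching segments to living donors, so resolution depends on those donors relating differently to the two sources. We therefore expect little relationship between source Fst and accuracy, and will rank fits by panel contrast, Rst.

We will rebuild sources from most probable ancestry assignments, excluding fits with almost no minor-source sequence. All Fst estimates will use Weir–Cockerham with per-site sample sizes, summing components before division. For each panel, we will square the difference between its Fst values to the two sources and divide by their mean. Rst is the average across panels.

Expected accuracy will be [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G], for haploid probabilities X at G positions. Low accuracy with low Rst will suggest inadequate references, especially if source Fst is substantial. With high Rst, we will consider old or very unequal admixture.

For bottom-ranked fits, we will check whether both sources share their nearest panel and date the admixture independently, however narrow the intervals. Because Rst predicts only modestly and has had little validation, we will impose no cutoff. Simulations withholding the true sources will assess overconfidence.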